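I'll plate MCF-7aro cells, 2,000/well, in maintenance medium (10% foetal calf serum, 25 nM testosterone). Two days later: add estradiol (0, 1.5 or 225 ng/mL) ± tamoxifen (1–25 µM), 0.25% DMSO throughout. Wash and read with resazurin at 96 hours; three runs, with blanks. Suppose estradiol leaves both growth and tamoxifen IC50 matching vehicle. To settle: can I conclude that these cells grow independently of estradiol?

I first need to know whether the zero-estradiol wells actually lack estradiol. MCF-7aro cells overexpress aromatase, and the medium supplies its substrate, testosterone, at 25 nM. The cells have two days to convert it before treatment even starts.

How much conversion would matter? MCF-7 growth responds to picomolar estradiol and is near maximal at roughly 0.1 nM. Converting less than 1% of the testosterone would reach that, which seems well within reach even for 2,000 cells. Unstripped serum adds its own estrogens, and phenol red, if present, contributes weak activity. The added doses are about 5.5 and 830 nM, so both probably land on a response that is already saturated. Fully estrogen-dependent cells would then give exactly this flat growth result.

Does the unchanged tamoxifen IC50 rescue the argument? I would expect 830 nM estradiol to compete substantially with tamoxifen at the receptor, even above that background. But towards the upper end of 1–25 µM, tamoxifen also kills cells by receptor-independent mechanisms. An IC50 that won't shift may therefore mostly measure that toxicity, which says little about what the cells need for growth.

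So no, I couldn't conclude that they grow independently of estradiol. Most likely the controls already have enough, much of it made by the cells themselves. I would deprive the cells for roughly three to five days in phenol-red-free medium with charcoal-stripped serum and no testosterone, then test estradiol from 1 pM to 10 nM over about six days. Alongside that, I would run testosterone with and without letrozole, plus an estradiol rescue of the letrozole wells, and extend tamoxifen to submicromolar doses. I expect deprivation to slow growth, either steroid to restore it, and letrozole to block only the testosterone response.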